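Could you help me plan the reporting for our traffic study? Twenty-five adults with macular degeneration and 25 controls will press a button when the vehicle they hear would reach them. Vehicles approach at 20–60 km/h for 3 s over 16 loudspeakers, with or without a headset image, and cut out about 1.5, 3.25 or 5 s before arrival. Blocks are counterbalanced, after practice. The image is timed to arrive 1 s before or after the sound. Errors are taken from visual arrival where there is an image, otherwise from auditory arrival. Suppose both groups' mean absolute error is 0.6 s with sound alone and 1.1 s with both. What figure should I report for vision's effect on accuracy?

The two conditions are scored against different targets, so first consider someone who ignores the image completely. Their button presses would be the same in both conditions, but adding the image moves the scoring target by 1 s. Even a perfect listener would go from no error to a full second.

For a real listener, any press within 1 s of auditory arrival has an error averaging exactly 1 s across equally frequent early and late images. Presses further out average their original error. A sound-only mean absolute error of 0.6 s implies a standard deviation of roughly 0.75 s if errors are normal and centred on zero. Scoring those same presses against the image gives roughly 1.06 s, essentially your 1.1 s. Someone who followed the image imprecisely could also score 1.1 s, so the result cannot tell you whether vision was used. Counterbalancing won't help, because the offset is present in every audiovisual trial.

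Rescore both conditions against auditory arrival, which is what participants are asked to judge. Then compare signed errors between image-late and image-early trials. That difference divided by 2 s estimates the weight each group gives to vision. Testing whether a matching image improves accuracy would require adding synchronous trials.

These means give you no figure to report for vision's effect on accuracy, because the change of scoring reference could produce virtually the whole 0.5 s difference.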